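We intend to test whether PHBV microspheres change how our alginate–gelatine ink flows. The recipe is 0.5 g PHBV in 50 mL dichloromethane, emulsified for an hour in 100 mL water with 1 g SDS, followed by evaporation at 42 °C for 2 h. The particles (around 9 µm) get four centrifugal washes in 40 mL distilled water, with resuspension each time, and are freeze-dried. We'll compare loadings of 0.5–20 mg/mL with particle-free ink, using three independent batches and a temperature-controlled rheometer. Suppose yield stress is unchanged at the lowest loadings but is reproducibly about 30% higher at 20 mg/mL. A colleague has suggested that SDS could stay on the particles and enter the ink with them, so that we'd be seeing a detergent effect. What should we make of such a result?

The detergent explanation depends on how much SDS can survive washing. The emulsion starts at 10 mg/mL. If each pellet retains roughly 1 mL of liquid, four 40 mL washes dilute it more than a millionfold, leaving only nanograms of dissolved SDS in the batch.

Adsorbed SDS is the more plausible reservoir. Solid 9 µm spheres with a density near 1.25 g/mL have roughly 0.5 m² of surface per gram. A full monolayer, at about 1 mg/m², would deliver around 10 µg/mL at the highest loading, or 0.035 mM. That generously assumes that washing removes none of it. SDS can thicken gelatine, but substantial effects generally need concentrations around a millimolar or above, and gelatine at a typical few percent would outweigh this residue by thousands to one. Reaching 1 mM would require the washed powder to contain about 1.5% SDS by mass and release all of it. Roughness or trapped droplets could raise the estimate, but closing a thirtyfold gap after four washes is unlikely.

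The other question is whether the particles could produce so large a change. At 20 mg/mL they occupy about 1.6% of the volume, for which ideal, non-interacting spheres would raise viscosity by only about 4%. Yield stress, however, depends on network structure and need not follow that rule. Adhesion to gelatine, clustering after freeze-drying, or porosity could give a larger effect. At 0.5 mg/mL the volume fraction is just 0.04%, so no detectable change is expected.

The result should be read as a real effect of the microspheres, raising yield stress by about 30% at 20 mg/mL, with SDS carryover an unlikely cause. Its size suggests more than simple space filling, although it does not identify the mechanism. Adding roughly 10–20 µg/mL SDS to particle-free ink would address the colleague's suggestion cheaply and should change little, but the washing procedure needs no revision.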